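A fly geneticist would naturally assume that once a death gene is on, the targeted neurons are promptly gone. By adulthood nearly all are. But during development much of their material remains, possibly still guiding neighbouring cells, so removing them seems to matter less than it does.

Someone tracing the mouse cortex makes a similar bet: inject the descending pathway, and call every unlabelled neuron a forebrain-projecting one. Small injections miss the earliest-born neurons, however, and putting them in that class can reverse the apparent birth order.

In each case, a procedure is taken to have reached everybody, and the cells it missed are counted as something they haven't been shown to be. Keep that in mind for this problem.

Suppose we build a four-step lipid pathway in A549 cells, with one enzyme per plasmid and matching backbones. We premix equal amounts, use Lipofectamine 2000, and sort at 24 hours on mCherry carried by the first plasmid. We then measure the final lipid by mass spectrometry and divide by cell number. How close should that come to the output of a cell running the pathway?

Our red cells are presumed complete, just as the fly neurons were presumed dead and the unlabelled cortex was presumed classified. Any that lack an enzyme enlarge the denominator without adding product. So we'll come out low, and may blame perfectly good enzymes.

How low? The analogies can't tell you, and the mechanism here is unknown. You have to know that, even with thousands of copies per cell, only about a third of expressing cells show all four plasmids. That implies an underestimate of roughly 1.5- to 2.5-fold. Adding DNA buys toxicity and no better co-expression. Instead, give the four plasmids four distinguishable reporters, compensate with single transfections, set thresholds with leave-one-out mixes, and sort only cells that clear all four.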